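Measuring pyrophosphorolysis by a DNA polymerase can call for more pyrophosphate (PPi) than stays dissolved with magnesium. One would expect to stop the titration near 5 mM, or to see rates collapse as PPi approaches total Mg²⁺. Yet with exonuclease-deficient T7 DNA polymerase E514Cou and thioredoxin at 4 °C, reactions started by adding 12.5 mM total Mg²⁺ follow single exponentials from 1 to 12 mM PPi. Rates of dATP release rise along one hyperbola, without correction for metal occupancy, even when PPi nearly equals total Mg²⁺.

A likely but unproven explanation is that freshly mixed Mg-PPi stays dissolved longer than the reaction, which takes seconds at high PPi. The figures for precipitation, a threshold near 5 mM and a delay of about 30 seconds, are less certain than the kinetics.

Don't assume that a good hyperbola shows the rate is insensitive to magnesium, since falling free Mg²⁺ could contribute to the flattening. Report the fitted constants as apparent. This enzyme's apparent PPi affinity is weak because productive binding requires a minor enzyme state, which also makes the fluorescence transient for PPi binding slow down as PPi rises.

The following procedure works for reaching 12 mM PPi.

1. Radiolabel the primer's 3′-terminal dAMP with ³²P and form the enzyme–DNA complex.
2. Add PPi without Mg²⁺, for a reaction concentration of 1–12 mM. Confirm that PPi does not bind your enzyme without metal.
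3. Start the reaction by adding Mg²⁺ to 12.5 mM together with 20 µM unlabeled dATP, which limits it to a single round.
4. Quench timed samples with 0.3 M EDTA before precipitation begins, measure released labeled dATP by thin-layer chromatography, and fit single exponentials.

The same mixing order works for forward incorporation, but rates do fall there. With 8 mM PPi and 100 µM of each nucleotide, expect the first incorporation to slow by nearly half and the second about fourfold.

The pyrophosphorolysis result is known for one enzyme variant, DNA substrate, buffer and temperature. Don't assume it holds elsewhere, for PPi above total Mg²⁺, or when metal-dependent chemistry limits the rate. For reactions slower than precipitation, staying below the solubility limit is still right.

To check your system, run the highest PPi concentration at your usual Mg²⁺ and with 5–10 mM more, matching ionic strength. Time the clouding of enzyme-free copies of both mixes at the assay temperature, and use only points taken before it. If the two rates agree, keep the high-PPi rates unscaled, and otherwise redo the titration at constant free Mg²⁺.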